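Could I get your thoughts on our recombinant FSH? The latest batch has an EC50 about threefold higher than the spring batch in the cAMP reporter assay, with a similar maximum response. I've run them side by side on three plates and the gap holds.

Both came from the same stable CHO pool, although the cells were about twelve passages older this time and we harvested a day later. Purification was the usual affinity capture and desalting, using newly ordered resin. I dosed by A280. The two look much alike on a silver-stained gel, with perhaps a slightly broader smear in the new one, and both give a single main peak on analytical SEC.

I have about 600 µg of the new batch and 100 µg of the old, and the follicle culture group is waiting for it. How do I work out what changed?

My best bet is a change in glycosylation, followed by A280 overstating the amount of active FSH. More sialylated FSH is less potent in vitro, and an older pool can drift, although later harvests often lower sialylation. Either explanation fits a shifted EC50 with an unchanged maximum.

I'd work in this order, reserving half the old batch:

1. Check the dose. Scan both from 240 to 340 nm for scatter or contaminants, then compare them in a heterodimer-specific FSH ELISA. If the gap disappears when you dose by ELISA, you have a content problem. Desalt again if the spectrum suggests carryover from the new resin.

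2. Check for dissociated subunits, which SEC can resolve poorly. Run unheated, nonreduced samples on a western for the beta subunit. More free beta would point to elution damage, so use gentler elution or neutralize sooner.

3. Compare charge profiles by isoelectric focusing. Also treat 2 to 5 µg of each with neuraminidase, alongside mock incubations, and repeat the reporter assay. Converging EC50s implicate sialylation and make this your most telling test.

4. If the gap remains, submit 10 to 20 µg of each for glycopeptide and peptide mapping to check occupancy, branching, oxidation and clipping.

If glycosylation differs, return to an early-passage vial and the original harvest day. If the cause stays unclear, compare young and old cells at both harvest times, splitting one harvest between resin lots if you still can.

Provided the new batch is clean and intact, give the follicle group an aliquot now, labelled with its relative potency. Have them pilot one and three times their usual dose against the spring batch, because the reporter difference may not carry over exactly.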